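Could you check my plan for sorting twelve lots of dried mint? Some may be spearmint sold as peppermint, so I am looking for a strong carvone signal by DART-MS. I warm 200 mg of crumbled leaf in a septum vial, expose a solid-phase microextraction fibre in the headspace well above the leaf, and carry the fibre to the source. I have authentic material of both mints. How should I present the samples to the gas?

The usual approach is to desorb the fibre directly in the stream, and its main flaw is that headspace sampling misses involatile compounds. Carvone is volatile, so go ahead.

Dried herbs need more care when the leaf itself enters the hot gas. It can scorch and shed fragments into the inlet, which is a reason to clamp it inside a folded filter-paper cone. Your leaf stays in the vial, and the fibre carries only compounds collected from the vapour. Wrapping it would protect nothing and might cost signal.

Condition the fibre as its maker directs, then record a blank from an empty vial. Use positive mode and keep the gas temperature within the coating's rating. Give every lot the same warming time, sampling time and position in the stream, and confirm that the fibre is clean between lots.

Compare the ion near m/z 151.112, and the overall pattern, with both authentic mints. Isomers share that mass, so check any disputed lot by GC-MS.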